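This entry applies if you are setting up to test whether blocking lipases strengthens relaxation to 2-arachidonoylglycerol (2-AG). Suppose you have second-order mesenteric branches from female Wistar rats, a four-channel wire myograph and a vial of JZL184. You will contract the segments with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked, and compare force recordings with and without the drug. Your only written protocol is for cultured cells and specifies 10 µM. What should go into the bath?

Use 300 nM JZL184 for 40 minutes, which is enough to enhance relaxation to 2-AG in these arteries. Higher concentrations may relax the vessel themselves, imitating potentiation or leaving too little contraction to measure against.

First, give JZL184 alone to one contracted segment and matched vehicle to another, in a few pairs. Watch tone throughout the incubation and the time a full curve takes. If it drops further with JZL184, lower the concentration and test again. If it holds equally well, proceed to your 2-AG curves at 300 nM.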